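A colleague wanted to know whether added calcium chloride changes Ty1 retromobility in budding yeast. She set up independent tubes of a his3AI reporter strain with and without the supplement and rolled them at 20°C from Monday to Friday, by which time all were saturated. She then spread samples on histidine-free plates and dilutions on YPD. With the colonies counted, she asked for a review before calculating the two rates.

These counts cannot settle what calcium does in growing cells. His+ frequency is not a running total of past events, and early stationary cultures can give apparent rates around sixfold below exponential ones. Saturating both groups need not cancel the bias, because a strong calcium effect during growth can disappear in stationary phase.

She should repeat the assay from 30°C starters, seeding about 5,000 cells/mL at 20°C. Growth curves in both media will identify a clearly exponential endpoint, perhaps 10⁷ cells/mL. Each tube should be harvested when it reaches that density, whatever the day, so that doublings, log2(final viable density / initial viable density), match at about eleven. She should plate at once, since regrowth lowers the His+ fraction even at 30°C. Sparse colonies call for larger cultures.

Frequency is the His+ count divided by the viable count, corrected for dilution. Fluctuation estimates should be reported as apparent rates, alongside phase and doublings. The bias may differ between backgrounds, so she should check her conclusion at a second harvest density.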